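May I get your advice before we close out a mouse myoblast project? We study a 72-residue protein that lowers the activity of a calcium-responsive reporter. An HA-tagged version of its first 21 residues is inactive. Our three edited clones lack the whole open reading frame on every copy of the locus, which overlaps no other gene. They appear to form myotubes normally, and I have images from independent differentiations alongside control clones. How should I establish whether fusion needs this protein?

You can use the ordinary knockout comparison. An inactive tagged fragment causes trouble when it is offered as proof that a premature stop destroys function. Such an allele can still make a short peptide, which may work in its natural form even though a tag disables it. Your clones have lost the entire reading frame, so no peptide remains and they are already true nulls. You need no further allele or untagged fragment assay for this question.

Score the images blind to genotype. For each culture, calculate the fusion index as the number of nuclei in multinucleated myotubes divided by the total number of nuclei. Compare edited and control clones at matched density and differentiation time, averaging fields within each culture and accounting for clone and differentiation batch. Report the difference with its confidence interval.

If that interval excludes a reduction large enough to matter, state that the protein is dispensable for fusion under your culture conditions. If it is too wide to tell, add independent replicates.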